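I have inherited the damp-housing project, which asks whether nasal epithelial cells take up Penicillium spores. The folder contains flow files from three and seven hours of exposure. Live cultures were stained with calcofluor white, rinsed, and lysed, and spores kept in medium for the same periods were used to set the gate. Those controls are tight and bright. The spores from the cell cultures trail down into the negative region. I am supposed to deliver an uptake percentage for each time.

I could just export the negative fraction, but that assumes a spore lying on a nasal cell stains as well as one that has never been near a cell. Nothing in this folder tests that.

With Aspergillus on bronchial cells, the assumption can fail so badly that nearly all conidia look internal before any have entered. Stalled germination may leave less wall for the dye to bind, though that is unproven. I don't know whether Penicillium does the same, but a smear with no valley gives me no reassurance. Nor can I subtract my way out, because any background estimate would come from the same cell-free spores.

So I need fresh cultures in which I can see where the spores are.

I'll stain the whole spore suspension before it goes on the cells, which makes calcofluor merely a locator. Serum reduces staining, so I'll keep it the same everywhere. I'll repeat both times and add a very early one, when hardly anything should be inside.

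At each time I'll fix, then outline the membranes with fluorescent wheat germ agglutinin, 5 µg/mL for 30 minutes. I need confocal z-stacks through the full thickness, since a spore sitting in a surface hollow could fool me in one slice. It counts as inside only when the orthogonal views show it wholly within the cell outline.

I'll score 100–200 cell-associated spores in each of three wells and do the experiment three separate times. My figure will be 100 × inside / (inside + attached outside). I mustn't call that a share of the dose, because many spores wash away.

Macrophages will tell me whether I can recognize real uptake. Around 70% or more in an hour is the Aspergillus benchmark, so it is only a guide here.

I'll also stain spare cocultures the old way and look at whether plainly external spores are bright. I'll trust flow only if they are, the populations separate, and the percentages track my stacks, including the earliest ones. Until then, the old files tell me only about brightness.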